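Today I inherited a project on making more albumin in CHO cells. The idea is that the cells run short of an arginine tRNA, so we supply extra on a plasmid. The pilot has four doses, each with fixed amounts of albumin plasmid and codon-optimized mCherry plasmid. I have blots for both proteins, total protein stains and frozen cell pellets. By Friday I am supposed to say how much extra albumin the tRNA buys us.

My whole answer depends on what I divide by. The mCherry is tempting because its arginine codons are probably assigned to other tRNAs, but it is translated in the very cells whose tRNA supply we changed. In HEK293 cells, extra tRNA-Thr(UGU) raises optimized GFP even though GFP nearly lacks the matching codon. A decoding table therefore cannot clear my mCherry. If it doubles, I would report half the true fold change.

That behavior is established for just one tRNA in one cell line, so I need to find out what happens in CHO.

1. I will use total cell protein as the denominator, which matters more than anything else here. With albumin signal A and total protein P, the fold change at dose d is [A(d)/P(d)] / [A(0)/P(0)].
2. I will put mCherry through the same calculation and plot it as a second result. It can become a normalizer only if that plot is flat.
3. I will rank our tRNAs by measured abundance, since gene counts are unreliable, and tally every arginine codon in both constructs as potentially responsive.
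4. For the repeat, I will titrate one tRNA at a time to avoid competition between tRNA genes. I want a series without albumin, which might itself affect mCherry, and series with unrelated tRNAs to test specificity.
5. Total protein cannot correct for delivery, so I will average independent transfections and measure plasmid uptake if it seems to vary with dose.
6. From the pellets, I will measure both mRNAs against an endogenous reference and work out protein per mRNA. Polysome profiles could support a translational explanation. If we try recoded albumin, I will compare response sizes without assuming that it stays flat.

Friday's slide will show two curves, each relative to total protein.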